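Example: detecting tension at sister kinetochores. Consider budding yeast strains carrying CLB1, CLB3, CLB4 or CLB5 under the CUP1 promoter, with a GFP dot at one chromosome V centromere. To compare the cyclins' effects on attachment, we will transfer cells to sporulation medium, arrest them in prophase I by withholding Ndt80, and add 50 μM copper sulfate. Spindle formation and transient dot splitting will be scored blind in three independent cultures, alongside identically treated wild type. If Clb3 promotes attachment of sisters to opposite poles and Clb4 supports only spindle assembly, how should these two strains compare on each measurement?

The signal starts with copper-induced cyclin, which activates Cdk and separates the spindle pole bodies. Withholding Ndt80 keeps the normal meiotic cyclins low, so wild type should rarely form spindles, and both induced strains can be compared against that background.

Microtubules must next grip kinetochores. Outer kinetochores are largely disassembled during prophase, which could suppress splitting in both strains. That would require attachment to be almost absent, however, whereas the premise is that Clb3 promotes it. Adding copper early and at the same time in all cultures gives attachment its best opportunity.

Attachment then becomes visible as separation. Because only one homolog is marked, two dots represent sisters. Pulling from opposite poles stretches their centromeres apart while surrounding cohesin holds, allowing them to rejoin. Some attached pairs will be unresolved at any instant, so scoring underestimates biorientation, but this should not erase the contrast. A spindle alone supplies no opposing force on sisters.

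Both strains should therefore form bipolar spindles well above wild type, at broadly similar frequencies if expression is comparable. The Clb3 strain should show clearly more transient dot splitting, while the Clb4 strain should mostly retain one dot, near wild-type background, even among cells with spindles.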